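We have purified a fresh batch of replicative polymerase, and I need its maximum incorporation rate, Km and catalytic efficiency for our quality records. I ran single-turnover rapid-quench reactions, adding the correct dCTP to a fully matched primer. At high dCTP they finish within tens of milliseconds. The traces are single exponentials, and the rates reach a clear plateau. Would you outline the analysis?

Use the standard hyperbolic fit. Independent binding measurements become necessary when a slow reaction, such as mismatch extension, tempts someone to read its midpoint as an equilibrium affinity. You have fast, correct incorporation and want kinetic constants, which your experiment supplies directly.

Fit each time course to product = A(1 − exp(−kobs × t)), where A is the amplitude. Then fit kobs = kpol[dCTP]/(Km + [dCTP]). The plateau, kpol, is the maximum single-turnover rate, and kpol/Km is the catalytic efficiency.

Check that your earliest samples capture the rise at the highest concentrations, that the concentrations bracket Km, and that the residuals show no trend. Estimate uncertainty from independent repeats, and compare batches using the same DNA, temperature and free magnesium.

Keep the label Km in your records. In normal correct incorporation, chemistry generally outruns nucleotide release, so a difference from Kd is expected and needs no additional mechanism. You can complete the batch record with the data you already have.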